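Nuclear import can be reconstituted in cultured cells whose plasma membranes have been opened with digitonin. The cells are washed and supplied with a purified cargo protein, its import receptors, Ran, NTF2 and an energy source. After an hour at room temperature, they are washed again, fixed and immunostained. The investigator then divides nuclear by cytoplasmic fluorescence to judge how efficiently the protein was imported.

Include 0.01% Triton X-100 in the transport mix. Otherwise, cargo can cling to cytoplasmic remnants through the washes and depress the ratio. At this trace dose, nuclei can still accumulate cargo and exclude antibodies. It blocks slightly better than the fallback, 1% BSA, and 0.1% BSA should not be assumed adequate. Because the evidence is narrow and qualitative, compare Triton, 1% BSA and no blocker in your cells. Verify integrity after the full incubation by staining for intranuclear PARP without further permeabilization. Nuclei should stay dark, while controls given 0.25% Triton should stain.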